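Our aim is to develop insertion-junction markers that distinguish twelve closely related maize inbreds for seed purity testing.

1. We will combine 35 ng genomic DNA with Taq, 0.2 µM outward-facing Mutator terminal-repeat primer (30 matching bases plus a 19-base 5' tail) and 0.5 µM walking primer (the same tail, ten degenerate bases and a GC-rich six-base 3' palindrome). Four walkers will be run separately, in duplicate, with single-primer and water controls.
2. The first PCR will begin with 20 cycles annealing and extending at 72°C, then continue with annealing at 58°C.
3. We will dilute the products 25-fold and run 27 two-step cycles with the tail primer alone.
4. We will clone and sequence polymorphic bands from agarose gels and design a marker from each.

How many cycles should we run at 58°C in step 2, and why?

The Mutator primer and the walker carry the same tail, so step 3 can amplify anything with that tail at one end and its complement at the other. Ordinary genome walking tolerates many permissive cycles because a nested, specific primer later picks out the true products. Here there is no such selection, and a GC-rich six-base palindrome will find a huge number of sites in maize. I therefore need to work out when wanted and unwanted molecules first become amplifiable.

During the 20 cycles at 72°C, the long Mutator primer should accumulate single strands running into the flanks, each beginning with the tail, while the walker stays largely idle. In the first 58°C cycle, a walker binds one of these strands and copies it back through the tail. That junction product is already complete for step 3.

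A walker binding ordinary genomic DNA in that same cycle makes a strand with only one tail. It takes a second cycle for another walker to copy it into an amplifiable product. From then on, background drawn from the whole genome competes with a limited set of Mutator junctions. Hairpin formation between the ends will suppress short products, but cannot favour junctions, since they have the same ends. Background bands could also be reproducible and polymorphic, so duplicates would not stop me cloning them.

Would one cycle give enough material? The 35 ng holds about 14,000 haploid genomes, giving at most 280,000 strands per junction after 20 linear cycles. Even if inefficient capture and dilution leave only a thousand complete molecules, 27 efficient cycles could yield tens of nanograms of a one-kilobase band. I expect that to be enough, though poorly primed junctions may be missed, which matters little when four walkers are searching many insertions for a few markers. Carried-over walker should contribute little once diluted and cycled at high temperature.

I would run exactly one cycle at 58°C, because it completes the junction products before products made by the walker alone become amplifiable. I am confident of that ordering, and the planned walker-only controls will show whether any priming leaks through at 72°C.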